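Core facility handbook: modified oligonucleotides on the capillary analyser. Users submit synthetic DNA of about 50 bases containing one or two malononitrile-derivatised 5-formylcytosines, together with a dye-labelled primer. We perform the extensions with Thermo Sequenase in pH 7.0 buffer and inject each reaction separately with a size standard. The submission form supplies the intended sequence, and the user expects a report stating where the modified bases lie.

1. Prepare a dedicated mix giving 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP in the reaction. Trace quality depends chiefly on this step. The polymerase accepts A or G across from the adduct but hesitates once A is in place. Every stalled strand carries the primer dye and appears as a peak, whichever terminator is present. Boosting dATP because the adduct "reads as T" enlarges those peaks, whereas favouring G lets more strands continue.

2. Dispense six wells, each with 3 pmol primer, 4 pmol template and 2 U enzyme in a final 10 µL. Separate wells are needed because all products share one dye.

3. Assign one terminator to each of four wells: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. These establish the surrounding sequence, although a ddGTP peak can disguise the adduct as C.

4. Put 112.5 µM 3,7-dideaza-ddATP in well five. Protonated at pH 7.0, it recognises the adduct and discriminates against T. Dilute it if T positions give peaks, and order early because it may need custom synthesis.

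5. Keep well six free of terminator so that it reveals pausing alone.

6. Hold at 60 °C for two hours to accommodate slow insertion. Desalt, denature and inject, since salt and duplexes disturb capillary runs.

7. Align the traces. Report only strong well-five peaks that clearly exceed well six, because residual pausing can mimic termination.

8. If stall peaks remain large beside the full-length peak, decrease dATP relative to dGTP. Adjust the matching standard terminators proportionally to preserve the ladder. Fresh stops can signal insufficient dATP, and mass spectrometry can identify the base ending a stalled strand.

9. Include a known template and report qualitatively, because the recipe has little validation and needs checking on our instrument. Reassess it for longer DNA, another polymerase or another pH. Do not offer it for genomic DNA or PCR, where it is unvalidated, or for C-to-T assays, whose signal it would suppress.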